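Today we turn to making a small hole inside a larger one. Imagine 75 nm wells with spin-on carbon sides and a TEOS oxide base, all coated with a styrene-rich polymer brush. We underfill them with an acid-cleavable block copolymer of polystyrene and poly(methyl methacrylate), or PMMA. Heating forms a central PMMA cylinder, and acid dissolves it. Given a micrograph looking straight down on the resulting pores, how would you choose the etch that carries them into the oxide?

You need a side view first. In these wells, the pore ends on a polymer plug tens of nanometers thick, which the overhead picture misses. An etch chosen from that picture underestimates the material in its way.

So cut cross-sections for transmission electron microscopy, including a well with brush alone. Thin brush residue needs only the usual clean. Thick residue in both samples sends you back to improve the rinse and section again. If it appears only with the copolymer, divide its thickness by the directional oxygen etch rate inside the hole, add overetch, and check that the mask lasts.

Why does the plug form? Probably because the walls favor polystyrene while the floor favors PMMA, a combination that traps polystyrene under the cylinder in simulations. Confinement could also be responsible. If flat test samples show your floor prefers PMMA, try a neutral or polystyrene-wetting floor, then section again to learn whether it helped. Until those sections show a clear floor, set the oxygen time by the plug you measured.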